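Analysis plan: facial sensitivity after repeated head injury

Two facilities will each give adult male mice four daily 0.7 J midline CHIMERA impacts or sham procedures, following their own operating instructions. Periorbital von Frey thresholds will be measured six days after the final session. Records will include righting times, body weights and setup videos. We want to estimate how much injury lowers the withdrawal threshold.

Impact location will be established before any data are pooled. Strikes over bregma are expected to lower thresholds clearly, whereas strikes about 5 mm forward may leave them near sham. Both delay righting similarly, so pooling on matched energy, count and righting time could dilute a real effect.

Both facilities will align heads to bregma using external landmarks and record contact with an inked piston. A reviewer blinded to thresholds will classify each animal's placement.

We will fit threshold = sham mean + site effect, adding a facility term and treating the mouse as the unit. If placements differ, we will report the direct contrast between sites with its 95% confidence interval. If each facility strikes a different site, we will run sham and both sites on one rig before attributing the discrepancy to placement.

Supporting outcomes will be grimace scores around day five and trigeminal ganglion Egr1 around day seven. Brain glial markers cannot confirm allodynia, because forward strikes also raise them. Evidence on placement is limited and defines no sharp boundary, so we will also plot thresholds against recorded position.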